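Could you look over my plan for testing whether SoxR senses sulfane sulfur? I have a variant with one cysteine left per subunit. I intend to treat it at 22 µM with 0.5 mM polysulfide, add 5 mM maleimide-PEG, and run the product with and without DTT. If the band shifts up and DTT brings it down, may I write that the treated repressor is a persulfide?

Set aside some treated protein before adding PEG, and run it beside your two samples, unboiled, on a non-reducing gel. Polysulfide-treated single-cysteine SoxR runs partly or entirely as a dimer when unlabeled, yet gives a DTT-reversible PEGylated monomer after labeling. Your planned lanes would miss that dimer completely.

Labeling might break a sulfur bridge, or it might cap persulfides that would otherwise join during gel preparation. If your extra lane shows a dimer that the labeled lane lacks, write that the adduct supports sulfur incorporation, and leave the protein's earlier form unassigned.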